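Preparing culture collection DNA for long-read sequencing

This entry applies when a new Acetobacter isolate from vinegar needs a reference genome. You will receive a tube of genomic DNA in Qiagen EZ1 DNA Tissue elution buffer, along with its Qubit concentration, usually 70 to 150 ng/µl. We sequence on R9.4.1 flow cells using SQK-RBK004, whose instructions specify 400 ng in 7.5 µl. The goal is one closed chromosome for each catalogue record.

Library quality depends on how much buffer accompanies the DNA, and EZ1 eluate reportedly inhibits the reaction above 2 µl.

1. Pipette only 2 µl, because reaching 400 ng would add too much buffer.
2. Add 5.5 µl of nuclease-free water to restore the required volume.
3. Proceed if concentration multiplied by 2 µl gives roughly 125 ng or more, since that can close a chromosome. If far short, bead-purify into water and recalculate.
4. If yields disappoint, compare several eluate volumes with a bead-cleaned control, because the limit remains unconfirmed.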